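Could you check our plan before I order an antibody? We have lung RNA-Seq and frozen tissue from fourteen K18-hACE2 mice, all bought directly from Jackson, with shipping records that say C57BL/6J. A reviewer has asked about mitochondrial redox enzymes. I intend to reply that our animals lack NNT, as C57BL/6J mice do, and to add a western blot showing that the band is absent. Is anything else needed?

Genotype all fourteen mice for Nnt before you reply. K18-hACE2 was founded on C57BL/6J × SJL/J, and Jackson-sourced animals can carry intact Nnt whatever their records say. Your whole cohort could make the protein.

Run PCR that distinguishes the intact and deleted alleles on each animal's frozen tissue. Expect full-length NNT wherever an intact copy is present, and none in homozygous deletion animals. Until then, either blot result is plausible. Report genotype separately from supplier, and do not describe any carrier as pure C57BL/6J.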